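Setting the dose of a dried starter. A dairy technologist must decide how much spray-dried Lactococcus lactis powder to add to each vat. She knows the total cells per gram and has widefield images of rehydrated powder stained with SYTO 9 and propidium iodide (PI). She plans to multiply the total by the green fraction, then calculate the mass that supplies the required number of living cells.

That mass is only a minimum. Damaged cells apparently lacking nucleic acids escape PI staining but retain a SYTO 9 border that PI cannot displace, so they look alive in widefield. Unless extracellular PI staining is considerable, green caps survival and red gives minimum damage.

Resolve the green cells by structured illumination microscopy, then divide the planned mass by the share with filled interiors. If half are hollow, double the powder. Findings vary among laboratories and may not extend to dried starters, so check this powder and confirm the dose by plating.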